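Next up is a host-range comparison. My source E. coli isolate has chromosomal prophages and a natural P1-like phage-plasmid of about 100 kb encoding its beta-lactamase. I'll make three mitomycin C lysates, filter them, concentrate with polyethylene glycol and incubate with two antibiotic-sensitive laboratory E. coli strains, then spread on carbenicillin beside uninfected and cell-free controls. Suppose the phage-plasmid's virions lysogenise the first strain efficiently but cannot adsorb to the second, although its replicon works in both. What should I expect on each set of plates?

Let's follow what a cell needs to make a colony. It must take up the phage-plasmid, establish it and express the beta-lactamase. Our first strain can do all three. The second fails at entry, so its ability to support the replicon never comes into play.

Now let's ask what the infection plates have that the controls lack. They alone combine live cells with lysate, and the lysed donor released beta-lactamase. Enough enzyme could destroy the carbenicillin and let sensitive cells grow while both controls stayed blank. However, PEG conditions that pellet phage leave most of a small soluble enzyme in the discarded supernatant. The remainder faces roughly two milligrams of drug in a typical plate, replenished at the surface by diffusion, and must clear it before the cells die. With a heavy inoculum of concentrate we might see local haze, but general rescue is unlikely. Washing the cells before spreading and restreaking colonies deals with that cheaply.

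We should also consider the chromosomal prophages, since their virions might use a receptor that the second strain does have. To deliver resistance, they would need to package this plasmid's DNA by mistake. Typical lambda-like or P2-like heads hold only about 30 to 50 kb, so 100 kb won't fit, and a fragment would need to recombine, transpose or form a working replicon. That could give an exceptional colony at most. Uptake of naked 100 kb DNA by noncompetent cells is less likely still.

So we expect many carbenicillin-resistant lysogen colonies from the first strain with all three lysates, in numbers that follow their titres, and none or virtually none from the second. The uninfected controls and cell-free lysate plates should be blank. We can confirm a few restreaked colonies by PCR for the resistance gene and phage-plasmid backbone.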